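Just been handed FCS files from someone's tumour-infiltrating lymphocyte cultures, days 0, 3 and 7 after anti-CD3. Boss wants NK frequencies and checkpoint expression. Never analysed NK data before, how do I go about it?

Gate NK cells as live, single, CD45+ CD3-negative CD56+ lymphocytes, then measure each checkpoint within that gate. First get the panel, sample key, compensation and fluorescence-minus-one (FMO) controls, and cell counts from whoever ran it. Ask whether the days were acquired together, whether IL-2 was added, and which CD3 clones were used for stimulation and staining.

In FlowJo or similar, check the compensation and plot time against scatter to exclude unstable flow. Gate singlets, live cells and CD45+ cells, keeping the scatter gate generous because activated cells get bigger. Exclude CD14 and CD19 if available, then plot CD3 against CD56. Keep CD56+ CD3+ cells separate, as those are usually T cells. Don't require CD16, which is often low on tumour NK cells and is shed on activation.

The main trap is that anti-CD3 makes T cells internalise CD3 and can block the staining antibody, so CD56+ T cells can slip into your NK gate on days 3 and 7. Check that gate for bright CD5, CD4 or TCR, and confirm with NKp46 if it's in the panel. CD8 won't settle it, because some NK cells express it. Without those markers, flag the later frequencies as provisional. NK cells can also pick up a little CD3, and probably CD4, from activated CD4 T cells, though how much this matters in tumour cultures is uncertain. If NKp46+ singlets turn CD3-dim after day 0 while staying well below the T cells in that tube, report your results with and without them.

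For whichever checkpoints were stained, typically NKG2A, TIGIT, TIM-3, LAG-3 and PD-1, report percentage positive against the FMOs. Add median fluorescence only if staining and settings were comparable across days. Without FMOs, use a clearly negative population in the same tube and say so. PD-1 is usually low on NK cells, so a bright population should make you suspect T cells. Flag percentages based on fewer than about 100 NK events.

Give your boss one example of the gating, plus NK percentage of live CD45+ cells and each checkpoint over time, with one line per patient. Add absolute NK numbers if you have counts, because T cell expansion can drive the percentage down without any NK cells being lost.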